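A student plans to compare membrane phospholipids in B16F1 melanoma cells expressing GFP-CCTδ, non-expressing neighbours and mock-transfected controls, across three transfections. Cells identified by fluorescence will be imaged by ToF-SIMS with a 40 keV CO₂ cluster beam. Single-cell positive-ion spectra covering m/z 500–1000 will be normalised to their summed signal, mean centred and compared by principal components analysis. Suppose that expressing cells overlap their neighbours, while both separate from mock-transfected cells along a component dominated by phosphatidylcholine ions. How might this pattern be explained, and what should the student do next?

Principal components analysis groups cells by the largest sources of variation in their spectra. Here the separation follows the culture that the cells came from, because green cells and their neighbours resemble each other despite differing in visible expression. The loadings point to a change in the relative abundance of phosphatidylcholine ions. Since the spectra are normalised, they describe composition within the measured range.

That range excludes cholesterol at m/z 369.3, which might seem a serious omission for a membrane study. Including it could add another source of variation, but the question concerns phospholipids, whose intact ions fall mainly within m/z 500–1000. Every group has the same window, and omitting cholesterol cannot create differences in the ratios of the retained peaks. The window is appropriate, and the pattern stands as a phospholipid result.

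The explanation should therefore be something that expressing cells and their neighbours share. Expressing cells might release a soluble factor or vesicles that alter nearby cells, or exchange lipids with them. Some apparently negative neighbours might express enough protein to have an effect while remaining too dim to detect. Alternatively, both populations might be responding to plasmid-containing transfection complexes, or to the handling of their shared slide.

These possibilities make different predictions. A general transfection effect should also appear with a GFP-only plasmid. A released factor should shift untransfected cells given conditioned medium, collected after the transfection complexes have been washed away. Weak expression should be revealed by sensitive anti-GFP staining.

The pattern is best read as a culture-wide shift in phosphatidylcholine profile, with transfer of an effect to neighbours as one possible cause. The student should confirm that it holds in each transfection, then run GFP-only cultures alongside with slide order randomised. If the shift is specific to GFP-CCTδ, the next steps are to check neighbours for weak expression and test conditioned medium.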